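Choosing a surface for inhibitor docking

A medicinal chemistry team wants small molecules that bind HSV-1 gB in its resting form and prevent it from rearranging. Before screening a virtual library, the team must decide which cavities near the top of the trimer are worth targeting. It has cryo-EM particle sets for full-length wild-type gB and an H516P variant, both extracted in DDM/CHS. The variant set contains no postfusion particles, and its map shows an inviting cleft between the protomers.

Most people would dock into the variant's cleft first. However, closed gB, like postfusion gB, requires straight central helices, and the proline traps an open, primed intermediate. The cleft may therefore be absent at rest. Classify the wild-type particles in three dimensions, refine the majority class with straight helices and a sealed apex, and choose cavities there. For binding assays needing uniformly closed protein, use proline-free S392C/A527C, whose disulfide fits the closed geometry. Experience with this construct is limited, so confirm that the chosen pocket matches wild type.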